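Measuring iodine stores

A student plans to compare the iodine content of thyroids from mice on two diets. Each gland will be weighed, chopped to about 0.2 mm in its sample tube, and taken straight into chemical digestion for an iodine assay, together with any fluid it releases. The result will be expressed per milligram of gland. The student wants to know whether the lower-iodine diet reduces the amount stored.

Fine chopping is the customary preparation, and its drawback appears in transplantation. Mouse thyroid cut to 0.2 mm and injected into the spleen through a narrow needle is lost within a month, unlike larger pieces given through wider needles. That outcome varies among labs and should be checked locally before grafting. Here the entire sample goes directly into an assay. Broken follicles leave their iodine in the same tube, and there is no injection during which tissue could be lost. The student should chop finely and compare the diets as intended.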